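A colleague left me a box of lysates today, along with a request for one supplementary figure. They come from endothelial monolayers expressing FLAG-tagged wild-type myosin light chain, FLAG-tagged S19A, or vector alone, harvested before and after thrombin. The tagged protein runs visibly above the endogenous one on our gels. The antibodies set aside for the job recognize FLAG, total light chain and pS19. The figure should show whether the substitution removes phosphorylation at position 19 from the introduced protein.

Seeing S19A on a tube makes me stop and check the antibody. The troublesome pairing is this mutant with the pT18+pS19 reagent, Cell Signaling #3674. Kinases can still modify T18, and that reagent picks up the resulting singly phosphorylated mutant on membranes. It therefore lights up wild type and S19A while leaving T18A and the double mutant dark. Its apparently strict behavior in native extracts and immunofluorescence gives no warning, which is why specificity has to be settled for the particular mutant and assay.

My phospho antibody, however, is against pS19, and the question concerns that residue alone. This antibody should give no band with S19A whether or not T18 is phosphorylated. The straightforward reading holds, and I can run a routine western.

First I'll measure protein concentrations and load matched amounts of all six conditions on three standard SDS gels, running them far enough to separate tagged from endogenous light chain. Then I'll transfer, block in BSA, and give each membrane one primary antibody. After washing and adding secondary antibodies, I'll collect images within the linear range.

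The FLAG blot and vector lanes will tell me which band is the introduced protein. That matters because the cells' own light chain still has its serine and may give a pS19 band in the mutant lanes. Next I'll make sure S19A is well expressed. For the graph, I'll normalize tagged pS19 signal to tagged total light chain, as the endogenous amount can drop when a construct is overexpressed.

I expect a wild-type band that strengthens with thrombin and nothing at the tagged position for S19A. If the membranes show that, the legend can simply say that the substitution abolishes S19 phosphorylation of the introduced protein.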